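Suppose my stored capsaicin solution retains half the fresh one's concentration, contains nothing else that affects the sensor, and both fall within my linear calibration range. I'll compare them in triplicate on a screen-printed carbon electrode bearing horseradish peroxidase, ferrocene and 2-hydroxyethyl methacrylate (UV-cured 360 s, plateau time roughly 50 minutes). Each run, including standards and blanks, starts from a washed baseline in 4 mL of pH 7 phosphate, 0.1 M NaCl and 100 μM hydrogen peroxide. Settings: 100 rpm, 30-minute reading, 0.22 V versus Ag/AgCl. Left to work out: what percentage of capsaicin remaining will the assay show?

Within the linear range, the blank-corrected current equals the calibration slope multiplied by the capsaicin concentration. Nothing else in the stored solution affects the sensor, so the comparison depends only on the same slope applying to both solutions.

The reading at 30 minutes comes before the plateau at roughly 50 minutes, so capsaicin will still be equilibrating with the membrane. Could that skew the ratio? It would if the weaker and stronger solutions had reached different fractions of their final currents. But diffusion scales with concentration, and in the linear range the enzyme's response does too. Halving the concentration therefore halves the height of the response curve without appreciably changing its time course. If, for illustration, the fresh solution has reached 80% of its plateau by 30 minutes, the stored one will have reached 80% of its own, and that factor cancels.

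The standards are also read at 30 minutes, so the calibration slope already includes the incomplete response. Each run starts from a washed baseline with the same peroxide, stirring and potential, giving neither solution a head start. Reading early costs some signal, but waiting for the plateau would give the same ratio.

I'll subtract the blank, convert each reading with the 30-minute calibration, and divide the mean stored concentration by the mean fresh concentration. The assay should show about 50% of the capsaicin remaining, within the scatter of the triplicates.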